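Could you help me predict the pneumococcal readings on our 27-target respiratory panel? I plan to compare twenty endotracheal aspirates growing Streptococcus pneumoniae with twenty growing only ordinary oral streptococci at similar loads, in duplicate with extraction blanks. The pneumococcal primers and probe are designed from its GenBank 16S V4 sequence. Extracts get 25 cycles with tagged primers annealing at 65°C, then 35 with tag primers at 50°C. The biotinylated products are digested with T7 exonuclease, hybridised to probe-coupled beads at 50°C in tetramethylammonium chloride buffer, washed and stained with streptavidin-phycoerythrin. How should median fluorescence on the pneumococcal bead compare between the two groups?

The comparison depends on whether any step can distinguish pneumococcal DNA from that of its oral relatives. Streptococcus pneumoniae belongs to the mitis group, and its 16S gene is over 99% identical to those of S. mitis and S. oralis. Across V4, the sequences are commonly identical. These species are also among the commonest ordinary oral streptococci.

Annealing at 65°C rejects mismatched templates, but here there is generally no mismatch to reject. The next 35 cycles use the tags, so they amplify all first-stage products regardless of origin and push them towards a plateau, compressing differences in starting load. Even a minority mitis-group population could therefore give a strong signal. Tetramethylammonium chloride reduces the influence of base composition on duplex stability and helps mismatch discrimination, but neither it nor washing can separate identical duplexes. Streptavidin-phycoerythrin simply reports the captured biotin.

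T7 exonuclease raises a separate concern, since it could digest the labelled strand if its 5′ end were inadequately protected. Phosphorothioate linkages normally prevent this, and any loss would affect both groups equally, so it would not change the comparison. Extraction blanks should stay low, but they cannot reveal cross-reaction with organisms that are actually in the specimens.

For the groups to separate, most comparison aspirates would have to be nearly free of close mitis-group relatives. A few dominated by salivarius or anginosus group organisms might read lower, but that is unlikely across twenty samples.

Median fluorescence on the pneumococcal bead should therefore be high in both groups, with extensive overlap and false pneumococcal calls in most oral-streptococcus samples. Changing the cutoff or stringency will not fix this. The bead should be reported as detecting mitis-group streptococci, or redesigned against pneumococcus-specific lytA sequence, ideally with piaB, and checked against pure S. mitis and S. oralis DNA.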